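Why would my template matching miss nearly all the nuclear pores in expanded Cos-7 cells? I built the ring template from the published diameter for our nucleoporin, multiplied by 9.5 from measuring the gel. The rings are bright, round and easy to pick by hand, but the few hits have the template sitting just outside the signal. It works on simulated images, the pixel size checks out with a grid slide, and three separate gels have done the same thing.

Your template is most likely too big because the pores have expanded less than the gel. Dense protein complexes can resist expansion, and hits sitting outside the signal in three gels fit that well. Simulations built with the same assumed diameter wouldn't expose it.

Hand-pick 50 to 100 face-on pores per gel, centre them and measure the peak of the radial intensity profile. Rebuild the template from that radius and ring width, or use the averaged image itself. Run normalised cross-correlation at about 0.6 to 1.1 times your original diameter in 0.05 steps, setting the threshold against a separate hand-picked region. If matching remains poor, try a circular Hough transform.

Also check what the published number describes. An outer diameter from EM, or a different epitope on the same nucleoporin, could exceed your labelled ring's diameter. Gel shrinkage during imaging is the other candidate, especially in salty buffer, so remeasure the gel as mounted and compare the same nuclei before and after expansion. If nuclei give about 9.5 and the reference diameter is appropriate, the shortfall is local to the pores.

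For detection, the new template should be enough. For absolute dimensions, try stronger denaturation or digestion and lighter fixation, and see whether the diameter rises. Report both expansion factors, and avoid calibrating on the pores if their size is your result.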